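The moving area in a video of airway cilia can rebound at a dose that kills most of the tissue. Beat frequency may appear to confirm the recovery, but it comes from the same fluctuating pixels, which possibly reflect drifting debris.

Similarly, optical estimates of muscle oxygen can match at two sensor spacings while both understate the drop during exercise, probably because both include fat, whose oxygenation changes less. Agreement offers little protection when one disturbance reaches both measurements.

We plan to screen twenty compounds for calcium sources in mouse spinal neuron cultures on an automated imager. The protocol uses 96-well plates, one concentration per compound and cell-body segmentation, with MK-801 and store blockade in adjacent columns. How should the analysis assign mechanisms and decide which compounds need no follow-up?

The two blocker columns resemble the paired video measures or spacings, and segmentation is their common exposure. Here the danger is signal left out, so cleaning up the somatic traces won't help. In cerebellar granule cells, a somatic rise that withstands MK-801 and yields completely to store blockade can conceal substantial NMDA receptor influx, probably in neurites. Spinal cultures need checking for this, or the script may retire compounds falsely labelled "stores only".

1. Label that pattern "somatic rise store-dependent, influx unresolved".
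2. Export separate traces for somata, neurites and all cellular area, and verify an NMDA response in each.
3. Retest at several concentrations with no blocker, 0.5 µM MK-801, store blockade and both.
4. Before closing any negative, measure ten-minute ⁴⁵Ca uptake and subtract matched blocker-only controls.
5. Record NMDA receptor involvement wherever MK-801 blocks evoked uptake, regardless of the somatic result.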